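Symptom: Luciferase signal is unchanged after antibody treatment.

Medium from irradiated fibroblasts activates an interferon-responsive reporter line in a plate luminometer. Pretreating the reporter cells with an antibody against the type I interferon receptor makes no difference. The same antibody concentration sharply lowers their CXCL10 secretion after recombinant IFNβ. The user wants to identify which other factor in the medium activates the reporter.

Possible cause: Interferon may still be responsible. Outputs of one receptor can saturate at very different doses, so signaling too weak to sustain CXCL10 may drive maximal luminescence.

Remedy: Serially dilute IFNβ until luminescence reaches background. Select a dose that saturates the reporter and covers the medium's plausible interferon content. Increase the antibody, checking viability, until that dose gives nearly background light. Retest the medium with this control on the same plate.

Interpretation: Pursue other factors if the medium stays active while the control is silenced. If the control still glows, interferon remains a candidate.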